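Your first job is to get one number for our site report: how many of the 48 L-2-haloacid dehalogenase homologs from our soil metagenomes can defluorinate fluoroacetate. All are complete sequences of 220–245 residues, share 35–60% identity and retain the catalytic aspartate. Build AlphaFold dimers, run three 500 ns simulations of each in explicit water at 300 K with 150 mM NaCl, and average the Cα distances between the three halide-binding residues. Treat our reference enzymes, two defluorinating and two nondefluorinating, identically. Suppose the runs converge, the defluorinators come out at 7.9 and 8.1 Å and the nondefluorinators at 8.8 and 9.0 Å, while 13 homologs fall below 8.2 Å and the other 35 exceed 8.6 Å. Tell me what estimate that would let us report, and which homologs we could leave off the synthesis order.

The tempting reading is that 13 of 48 homologs, or 27%, defluorinate fluoroacetate and the other 35 can be dropped. Poor sampling is not a strong objection, because the runs converge and the groups separate. Truncation and loss of the nucleophile are excluded, and this well-characterized fold should be modelled reasonably. A compact halide pocket is also chemically plausible as a way to stabilize the small fluoride ion.

The count, however, depends on pocket spacing determining activity across these sequences, and that has been examined in only four enzymes. Even an irrelevant measurement would rank two positives below two negatives one time in six. The clean gap among the homologs adds no functional validation, since it could simply separate two subfamilies with different backbones. Moreover, Cα distances do not specify where the side chains point, how fluoroacetate sits against the aspartate, or the barrier to breaking the carbon-fluorine bond. Compact pockets could therefore be inactive, and wider ones could close around the substrate. Errors are possible in both directions, so 13 is neither a lower nor an upper bound.

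Synthesizing only those 13 would conceal the more damaging error. Most might prove active, apparently confirming the screen, while defluorinators among the discarded 35 went unseen. The revealing comparison is fluoride release from wide-pocket homologs alongside compact ones. A handful of each could expose a badly wrong rule, but a few negatives could not clear the rest, and the report needs a count across a fairly small set.

The simulations would thus support reporting only that 13 of 48 have a compact predicted pocket, with the number of defluorinators undetermined. Confidence is high that they justify no exclusions, although the ranking may well prove useful. Keep all 48 on the order and obtain the count by measuring fluoride release from fluoroacetate beside the four references. Assay chloroacetate in parallel, so that an inactive protein preparation is not mistaken for a nondefluorinating enzyme.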